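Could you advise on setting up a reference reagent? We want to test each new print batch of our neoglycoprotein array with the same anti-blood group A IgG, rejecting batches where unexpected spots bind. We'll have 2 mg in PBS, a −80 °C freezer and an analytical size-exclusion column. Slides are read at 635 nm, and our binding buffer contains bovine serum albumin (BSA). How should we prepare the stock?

Your test blames every change on the slide, so it assumes that the reference comes out of storage as it went in. Binding proteins don't always oblige. Physical stress can give them partners they never had, probably because some molecules aggregate or partly unfold.

For your IgG, that stress would be freezing in buffer alone. It can produce false signals on particular spots while the size-exclusion trace looks normal. You would take these for misprinted or contaminated spots and discard good slides.

Protect the stock before its first freeze. Do your absorbance reading and chromatography first, since BSA interferes with both, and profile some unfrozen antibody on a batch you trust. Then add one volume of 10% BSA to nine of antibody, for 1% final. Trehalose at 0.2 M also works. Freeze 20 µL single-use aliquots quickly.

Protection over months isn't established, so run a trusted slide beside each new batch. If artifact-prone spots, such as dinitrophenylated BSA or the Kdo trisaccharide, rise on both slides, suspect the aliquot and replace it before rejecting the print.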